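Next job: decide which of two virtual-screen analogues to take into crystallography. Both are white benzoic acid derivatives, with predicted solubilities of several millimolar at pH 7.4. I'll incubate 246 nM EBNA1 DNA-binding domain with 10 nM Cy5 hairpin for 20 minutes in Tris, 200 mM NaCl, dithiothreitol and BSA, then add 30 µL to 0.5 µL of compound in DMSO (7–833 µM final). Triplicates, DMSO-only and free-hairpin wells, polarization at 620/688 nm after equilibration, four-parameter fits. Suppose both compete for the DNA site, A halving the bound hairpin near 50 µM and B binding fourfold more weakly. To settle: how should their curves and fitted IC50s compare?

Let's follow the compound first. Half a microlitre in 30.5 gives 1.6% DMSO in every well, matched by our controls. It could precipitate and scatter light, but these acids should be ionized, and 833 µM is several times below their predicted solubility. BSA could hold some back, though it would have to treat two close analogues very differently to erase a fourfold gap. EBNA1 itself removes almost none.

Next we follow the hairpin, which leaves the protein, tumbles faster and depolarizes. Could the compounds fake that? They would need to absorb or emit in the far red, or interact strongly with Cy5, which is unlikely for white benzoic acids. Steady total intensity in the same readings would reassure us. Excess protein pushes the IC50s above the true dissociation constants, but by the same factor for both, and reading at equilibrium removes the preformed complex's head start.

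We should therefore see roughly parallel falling curves, with IC50s near 50 µM for A and 200 µM for B. Assuming slopes near one, the top dose displaces roughly 94% with A and 80% with B. Since B won't quite plateau, we anchor the bottom of both fits to the free-hairpin wells. A goes into crystallography.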